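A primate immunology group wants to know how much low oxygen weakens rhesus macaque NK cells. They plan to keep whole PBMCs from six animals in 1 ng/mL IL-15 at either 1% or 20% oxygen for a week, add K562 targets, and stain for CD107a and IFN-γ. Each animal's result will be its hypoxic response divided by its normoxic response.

Start with what the denominator contains. Let f(k) be the fraction of NK cells that have divided k times, and p(k) their background-subtracted IFN-γ response. The normoxic response is Σ f(k)p(k).

Hypoxic cells barely divide, so their response is about s × p(0), where s is the fraction of function retained. Therefore:

Ratio = s × p(0) / Σ f(k)p(k).

Early on, f(0) is near 1 and the ratio approximates s. Later, controls divide, p(k) falls with successive divisions, and the denominator shrinks. The ratio can then exceed 1 without any recovery.

For human PBMCs, expect both markers to be suppressed on day 3, but IFN-γ reversed and CD107a level by day 7. Division explains the CD107a change less well.

So challenge on day 3, for five hours at the assigned oxygen level, and report both arms. Use day 7 for direct killing, which should remain impaired.

The human evidence is limited, and macaques may differ. Pilot both days with a division-tracking dye added before seeding, and see whether matching generations shrinks any reversal.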